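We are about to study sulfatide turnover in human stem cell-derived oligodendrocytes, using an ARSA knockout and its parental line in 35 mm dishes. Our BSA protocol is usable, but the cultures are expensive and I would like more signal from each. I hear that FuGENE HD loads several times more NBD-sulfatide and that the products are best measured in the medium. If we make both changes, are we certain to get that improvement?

No, though it is well worth trying. FuGENE HD does give three to four times the cell-associated label of BSA in arylsulfatase A-deficient mouse astrocytoma cells. Paired with a medium readout, it also works in human fibroblasts and in mouse macrophages and microglia. Your oligodendrocytes could gain less or nothing, particularly if extra lipid stays on their exterior. Likewise, medium gives much the stronger product signal for fibroblasts, while your cells could divide the products differently.

Set up both genotypes with both carriers. Each FuGENE HD dish gets 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and then mixed with 1.5 µL reagent. Allow 6 hours of loading at 37 °C, wash, and follow with an 18-hour chase. Check survival, then run C18-extracted medium and cell extracts in separate TLC lanes. Your measure of success is parental galactosylceramide above the knockout background.

Drop the cell extracts only if they contribute little product, and switch carriers only if that measure improves without toxicity.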